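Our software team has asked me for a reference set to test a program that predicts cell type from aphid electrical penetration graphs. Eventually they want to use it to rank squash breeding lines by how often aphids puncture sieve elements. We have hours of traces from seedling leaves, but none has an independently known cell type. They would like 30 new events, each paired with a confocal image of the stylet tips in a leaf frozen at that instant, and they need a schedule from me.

The usual move would be to tip liquid nitrogen over the aphid, but the stream tends to knock it loose and withdraw its stylets. I would then be guessing cell labels, and those guesses would undermine both the software test and the ranking.

So I will freeze through the blade. With leaf and tether on a holder that turns as one piece, I can hang the aphid below and pour from above during the event. I will bury the leaf in powdered dry ice, give it at least two days in 95% ethanol at −78.5 °C and one at −20 °C, and warm it gradually before dissection and staining. Leaves missing their aphids still get searched for stylets.

An event earns a label only if its waveform ran until freezing and I can see the tips in a recognisable cell. Doubtful ones stay out of the reference set.

Since only a third to a half will keep their stylets, I will quote at least 60 to 90 freezes, plus dissection losses. That yield reflects experience on melon, so a squash pilot comes before firm dates.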